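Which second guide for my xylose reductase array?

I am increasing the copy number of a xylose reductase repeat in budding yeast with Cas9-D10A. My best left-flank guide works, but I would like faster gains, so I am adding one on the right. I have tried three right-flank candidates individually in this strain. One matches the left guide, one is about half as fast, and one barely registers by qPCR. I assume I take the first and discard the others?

Best answer: Start with the half-speed guide, and keep the slowest too. Solo rates do not add predictably. Two strong nicks can deliver less than their sum or even stall, while a nearly inactive guide can multiply a strong partner's effect. Your ranking is useful because it comes from the actual strain, and position changes strength.

The evidence covers few pairs, so try each candidate with your left guide, including solo and no-guide controls. Keep the pair with the highest (final copies − initial copies) / generations.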